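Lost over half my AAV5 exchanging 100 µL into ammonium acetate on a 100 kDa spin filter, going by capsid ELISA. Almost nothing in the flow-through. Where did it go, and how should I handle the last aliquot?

It's most likely stuck to the membrane and plastic. Aggregation from low salt or overconcentration comes next, and can also lower the ELISA reading. Soak the used filter for 15 minutes in 50 µL of PBS with an extra 200 mM NaCl and 0.01% poloxamer 188, then assay that. Finding capsid confirms it stayed behind.

For the last aliquot, I'd use a 40 kDa spin desalting column equilibrated with 150 to 200 mM ammonium acetate near pH 7. Collect into a low-binding tube and analyse that day. Include 0.001% poloxamer if your analysis tolerates it, though it shows up in MS.

Microdialysis is better if you need more thorough desalting. Either way, rehearse on what survived the first attempt, and save 5 µL of input to measure recovery.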